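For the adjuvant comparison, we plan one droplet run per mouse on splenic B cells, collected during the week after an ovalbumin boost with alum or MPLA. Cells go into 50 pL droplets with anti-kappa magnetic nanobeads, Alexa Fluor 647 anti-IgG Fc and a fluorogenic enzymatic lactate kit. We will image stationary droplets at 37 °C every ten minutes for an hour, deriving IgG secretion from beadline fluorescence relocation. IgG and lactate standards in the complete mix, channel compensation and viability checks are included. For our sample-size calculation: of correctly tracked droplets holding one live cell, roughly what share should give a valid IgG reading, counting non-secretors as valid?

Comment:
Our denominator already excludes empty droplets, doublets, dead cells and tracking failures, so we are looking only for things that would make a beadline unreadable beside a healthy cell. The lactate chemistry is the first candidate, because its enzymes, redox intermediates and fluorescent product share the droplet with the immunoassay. Our IgG standards experience that mixture, but do they experience what a B cell does to it? Live cells have redox activity of their own, and we have no test of the probe's stability with both present. We could not calculate the outcome. A small amount of experimental evidence indicates that this pairing can destroy Alexa Fluor 647 fluorescence throughout a droplet, although the mechanism is unproven. It can affect anything from a tenth to over half of occupied droplets, depending on the immunisation and the day, and those cells' IgG cannot be read reliably.

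We should therefore budget for only about 40% valid until we have our own figure, which may prove as high as 90% in some conditions. To get it, we will split boosted cells from each adjuvant between complete and kit-free mixes and follow whole-droplet intensity, since relocation ratios can conceal the loss. Droplets fading beyond the kit-free range will count as unmeasurable, never as non-secretors. If they are numerous, the adjuvant comparison for IgG will need a kit-free run per mouse, because collecting more droplets would not remove the selection bias.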